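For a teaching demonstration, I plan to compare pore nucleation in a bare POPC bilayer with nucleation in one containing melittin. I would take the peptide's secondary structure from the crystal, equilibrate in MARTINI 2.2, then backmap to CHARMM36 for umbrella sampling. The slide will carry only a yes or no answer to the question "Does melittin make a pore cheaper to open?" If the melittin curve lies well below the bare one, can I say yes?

Yes, you can, and the crystal-derived setup is adequate for that.

The choice of secondary structure becomes a problem when you need the size of the nucleation free energy or want to know whether the pore is metastable. Short atomistic windows, around 50 ns, retain the structures they start from. As a result, the crystal's kinked assignment gives a higher cost than a continuous helix, by something like 25 kJ/mol in cholesterol-free POPC, even though both curves look converged. Not every lab finds the same thing, so anyone who needs those quantities should check by computing both profiles.

Your slide asks only for the direction of the change. Melittin lowers the cost with either assignment, and yours is the one expected to show the smaller reduction. Switching to the helix would leave your answer the same.

Run the bare and peptide-containing membranes with matching settings, check window overlap and convergence as usual, and confirm that the drop exceeds the scatter between replicas. Then keep your kinked model and put "yes" on the slide.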